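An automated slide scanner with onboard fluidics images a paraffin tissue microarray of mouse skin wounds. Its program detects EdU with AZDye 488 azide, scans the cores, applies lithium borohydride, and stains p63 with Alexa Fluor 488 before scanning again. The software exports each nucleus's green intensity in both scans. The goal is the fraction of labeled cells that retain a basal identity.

Let E be a nucleus's EdU signal, M its p63 signal and B the background. At matched settings, the first scan reads E + B and the second reads M + rE + B, where r is the fraction surviving treatment. Background subtraction recovers M only if rE is negligible. Similar dyes on antibodies bleach, but clicked AZDye 488 stays bright despite repeated treatment, so labeled nuclei appear positive even when M = 0. No value of r is established, so check with a scan before restaining. Either move p63 to another channel, or make E zero by imaging p63 first, bleaching to background and then clicking, which borohydride pretreatment does not hinder.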